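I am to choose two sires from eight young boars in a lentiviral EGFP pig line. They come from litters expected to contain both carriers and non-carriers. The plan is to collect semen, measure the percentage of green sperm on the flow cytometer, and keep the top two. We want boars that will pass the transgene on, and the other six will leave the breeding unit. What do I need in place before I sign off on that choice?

My real question is whose sperm contain the transgene, and brightness may not answer it. In EGFP marmosets, a non-carrier with a transgenic littermate can have about a third of his sperm score positive despite careful gating and PCR-negative sperm DNA. A founder scoring under a tenth can still transmit. The whole sperm peak can slide across the gate, so the percentage is no count of transgenic cells.

The source of that signal is unproven. Marmoset littermates share blood stem cells, which may matter, but it could also be autofluorescence, so I can't assume pigs are exempt. I'll start with the marmoset procedure and check it against the first litters.

First, and most important, I'll extract sperm DNA from every boar and run transgene PCR. I need a host-gene reaction to show that the DNA amplifies, wild-type DNA to reveal false positives, and diluted carrier DNA to show how little I can detect.

Second, I'll grow fibroblasts from each boar's skin, freeze and thaw them, reculture for at least 5 days, and run transgene PCR with a beta-actin control. In marmosets, this removes the littermate cells that make a non-carrier's skin test positive. Blood misleads in those animals too, so I won't confirm with either blood or untreated skin. If I can sample sisters of these boars, their treated cultures should lack the Y-linked gene SRY.

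Third, any cytometry will use the same ejaculate as the PCR. I'll exclude dead cells, doublets, round cells and debris, and set the gate on two or three wild-type boars with no transgenic littermate. The percentages won't enter the ranking, and a bright boar with PCR-negative sperm goes down as a probable non-carrier.

I'll choose the two sires from boars positive in both sperm DNA and treated fibroblasts, and genotype their first piglets.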